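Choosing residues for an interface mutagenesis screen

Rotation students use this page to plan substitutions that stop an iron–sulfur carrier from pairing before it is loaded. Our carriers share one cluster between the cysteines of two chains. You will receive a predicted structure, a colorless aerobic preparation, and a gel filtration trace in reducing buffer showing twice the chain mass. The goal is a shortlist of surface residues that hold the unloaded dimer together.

Confirm that a metal-free dimer exists before ordering primers. An adventitious metal can link the cluster ligands without coloring the sample, and the screen would then be dissecting an artifact.

1. Treat the protein with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Reductant alone leaves metal bridges standing.

2. Repeat the sizing alongside an untreated control, keeping column, concentration and degassed reducing buffer identical. Conversion to monomer can then be attributed to chelation.

3. Substitute alanine for the shared cysteines and verify folding by circular dichroism. A variant that is monomeric before and after treatment identifies them as the link.

4. Take out the chelator, rebuild the cluster anaerobically, desalt and size promptly. A colored dimer formed by wild type alone shows that loading causes pairing.

5. Cancel the screen if these results agree, since there is no apo dimer to disrupt under these conditions. If the dimer persists in the variant and after metal removal confirmed by elemental analysis, the interface is probably real, and you can shortlist its buried residues.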